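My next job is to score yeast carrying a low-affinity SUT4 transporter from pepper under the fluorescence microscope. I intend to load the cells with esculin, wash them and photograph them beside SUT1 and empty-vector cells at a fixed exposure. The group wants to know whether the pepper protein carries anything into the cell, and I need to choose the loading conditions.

The customary load is 1 mM esculin, but that can leave a working SUT4 as dim as empty vector while SUT1 glows. This is known for potato StSUT4 in yeast, and labs get differing results, so my pepper clone needs its own check.

I will start at 8 mM and pH 5, imaging a 1 mM set alongside this once. Each concentration gets its own empty vector and a sample with 20 mM sucrose. For scoring, I will use the lowest concentration at which cells outshine background and sucrose dims them.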